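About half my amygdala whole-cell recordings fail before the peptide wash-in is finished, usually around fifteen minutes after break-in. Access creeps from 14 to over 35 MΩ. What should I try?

Most likely membrane is resealing over the tip, so start with slightly larger pipettes, around 3 to 4 MΩ with a short taper. Break in fully, and check access every 30 seconds. When it starts rising, apply brief, gentle suction, which works much better at 18 MΩ than at 30.

Next comes drift. Photograph the tip and soma at break-in and again when access climbs. If the pipette has moved, tighten the holder, replace its O-ring and secure the cables and tubing. If the slice has moved, use a better harp and steady the flow and temperature.

Run a few cells in plain ACSF for 30 minutes. If they hold, try a sham switch and match the lines for flow and temperature. If they fail without movement, try fresh, filtered internal kept on ice, about 10 to 20 mOsm below your ACSF. Swollen cells across the slice point to tissue health, and NMDG recovery often helps with adult animals.

Prime the peptide line and shorten the tubing so you finish sooner, and keep only cells with access below 25 MΩ that changes by less than about 20%. If long recordings remain unreliable, puff the peptide locally or compare preincubated slices with vehicle controls.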